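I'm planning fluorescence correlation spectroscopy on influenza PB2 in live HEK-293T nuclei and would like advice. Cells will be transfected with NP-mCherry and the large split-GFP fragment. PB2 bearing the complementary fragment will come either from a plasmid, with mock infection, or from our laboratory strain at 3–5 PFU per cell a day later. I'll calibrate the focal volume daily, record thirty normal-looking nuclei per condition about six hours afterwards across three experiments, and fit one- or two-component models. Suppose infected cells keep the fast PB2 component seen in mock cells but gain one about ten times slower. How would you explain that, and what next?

Infection could thicken the nucleoplasm, but a tenfold viscosity rise would slow your fast component too. Its persistence argues strongly against that, and free mCherry would provide an easy check.

Following PB2 itself, the plasmid product has no viral partners except NP, whereas in infection it can join PB1 and PA, then viral RNA and NP. The trimer alone would slow it only about 1.4-fold. A compact particle would need roughly a thousandfold more mass to slow tenfold, but ribonucleoproteins are elongated, hindered by chromatin and engage host polymerase II, so your shift is reasonable.

Some PB2 also escapes the count. Exported complexes leave the nucleus, immobile ones bleach, and newly made protein stays dark until GFP matures. That biases the fitted proportions, but is unlikely to create an infection-specific component if your intensity traces are stable.

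I'd read this as a free PB2 pool plus PB2 in large complexes, most likely ribonucleoproteins slowed further by transient nuclear binding, without assigning a mass. Next, cross-correlate GFP with your NP-mCherry, using unlinked and fused fluorophores as controls. Shared slow motion would support that reading, although untagged viral NP will reduce the amplitude. Then compare plasmid-expressed PB2, PB1 and PA without viral RNA, and briefly inhibit polymerase II to test tethering.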